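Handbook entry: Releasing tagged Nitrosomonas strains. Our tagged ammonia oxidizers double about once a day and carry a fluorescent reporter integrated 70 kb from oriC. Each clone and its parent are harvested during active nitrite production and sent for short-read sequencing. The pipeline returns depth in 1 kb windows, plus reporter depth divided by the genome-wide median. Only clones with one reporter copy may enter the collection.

Read depth reflects how many copies of each locus were in the harvested cells. Partly replicated chromosomes have already copied the origin region, so one reporter there can exceed the genome median. Daily doubling does not prevent this, because replication may also be slow.

1. Divide reporter depth by the depth of single-copy sequence within about 10 kb, and report this as copy number. Both regions replicate almost together.
2. Exclude homology arms and vector sequence from that denominator, since retained plasmid would inflate it.
3. Repeat the calculation for the native site in replicate parent cultures at the same growth stage. This establishes the single-copy range.
4. Plot the parent's depth from origin to terminus. This measures the bias, which borrowed fork speeds cannot do. A ratio around 1.5 between the two is plausible, though evidence in slow growers is limited.
5. Accept clones within the single-copy range once reads or PCR confirm the locus structure. Check reproducibly higher clones for backbone and additional insertions.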